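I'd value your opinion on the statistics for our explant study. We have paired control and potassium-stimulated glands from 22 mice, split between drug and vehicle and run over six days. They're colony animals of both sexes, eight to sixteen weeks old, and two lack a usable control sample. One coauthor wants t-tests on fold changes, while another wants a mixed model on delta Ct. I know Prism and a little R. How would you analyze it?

I would use the mixed model on delta Ct. That scale is logarithmic and usually better behaved than fold changes, and the model respects pairing while retaining the two incomplete mice. I am assuming that both glands from each mouse received the same drug or vehicle treatment.

1. Arrange one row per gland, with mouse, day, sex, treatment, potassium and delta Ct. Average technical replicates first, code the grouping variables as factors, and check that the reference gene is stable.

2. Check that drug and vehicle were both represented on each day and in each sex. If they were run on separate days, the drug comparison is much weaker, whichever model you use.

3. Let the response differ by sex. A short, small potassium step, such as 3 to 5 mM, can induce Cyp11b2 in female explants while leaving males with no response to inhibit, so pooling could dilute a drug effect. This may not hold under your conditions, so report vehicle induction for each sex.

4. With lmerTest loaded in R, run `fit <- lmer(dCt ~ potassium * treatment * sex + day + (1 | mouse), data = d)`. Six days are simplest to handle as fixed blocks, provided treatments were mixed within days. Leave age for a sensitivity check.

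5. Make the potassium by treatment interaction your primary test, because it asks whether the drug changes the response. Significance in one group but not the other does not establish that. For Cyp11b2 after a short, small step, test it within females and report males separately. Otherwise, average over the sexes.

6. Use emmeans to obtain stimulated minus control differences for each group, and the difference between them, by sex and with 95% confidence intervals. Convert estimates and limits using `2^(-x)`, which makes the interaction a ratio of fold changes.

7. Inspect the residuals and plot every mouse's paired values, marked by sex. Treat sex differences in the drug effect as exploratory with only 22 animals.

As a cross-check in Prism, calculate stimulated minus control delta Ct for the 20 complete mice and compare drug with vehicle using Welch's t-test, split by sex if your primary test is. This is your first coauthor's analysis on the log scale, and it should agree closely, which may settle the argument. Agree on the primary analysis before running either, and report why the two controls were lost, since dropping them for very low expression could bias both.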